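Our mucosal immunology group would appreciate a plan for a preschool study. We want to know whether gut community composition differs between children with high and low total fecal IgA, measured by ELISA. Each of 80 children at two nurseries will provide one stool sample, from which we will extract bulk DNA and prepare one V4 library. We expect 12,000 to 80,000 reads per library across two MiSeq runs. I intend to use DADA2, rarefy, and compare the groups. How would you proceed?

Distribute the high-IgA and low-IgA children evenly across extraction days and sequencing runs before you prepare any libraries. If each group is processed separately, no later analysis can cleanly separate biology from batch.

Your proposed analysis fits this design. An extra precaution applies when bacteria are sorted into IgA+ and IgA− fractions, because the overall IgA Index profile varies with the imbalance in raw reads between those fractions even after rarefaction. Such studies should record the imbalance and show results with and without it as a covariate. Your stool stays unsorted and gives one library per child. The ELISA only assigns the groups, so there is no paired read ratio to model.

1. Carry extraction blanks through both runs. After DADA2 and taxonomic assignment, inspect the blanks for contaminants and keep a record of each library's size.

2. Use rarefaction curves to choose a common depth that retains nearly all the children. With your expected yields, 10,000 reads is a reasonable candidate, provided that enough survive filtering.

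3. Calculate Shannon diversity from the rarefied table and fit diversity ~ IgA group + run + nursery + age + sex.

4. Calculate Bray–Curtis dissimilarities, view an ordination colored by group and run, and test IgA group by PERMANOVA with the same covariates. Check dispersion too, since a difference in spread can produce a significant result.

5. For individual taxa, filter out the rarely detected ones and use a differential abundance method designed for compositional counts, supplying the input it requires. Retain the covariates and control the false discovery rate.

6. Report effect sizes with their uncertainty, and confirm that the leading differences have the same direction in both runs.

Go ahead with the standard rarefied community comparison, with sequencing run in the model.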